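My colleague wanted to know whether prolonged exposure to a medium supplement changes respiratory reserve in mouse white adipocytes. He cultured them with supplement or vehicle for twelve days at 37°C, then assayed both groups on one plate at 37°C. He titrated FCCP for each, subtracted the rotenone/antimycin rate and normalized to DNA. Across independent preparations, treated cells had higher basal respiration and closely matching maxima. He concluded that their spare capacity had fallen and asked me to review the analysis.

Traces like these arise when resting oxygen use climbs while the uncoupled rate stays put, narrowing the distance between them. The review question is whether the assay gave a fair view of that upper rate.

It may fail to do so when adipocytes have adapted for days to 31°C and are then warmed to 37°C for measurement. Their raised baseline survives the shift, but a higher maximum can be concealed. Such experiments need both groups measured at both temperatures.

Here, all the cells lived at 37°C and were measured at 37°C. No cool-adapted culture was warmed, so that explanation does not apply, and a 31°C run would add nothing to his question.

He should proceed with the ordinary analysis. For each well, he subtracts corrected basal from corrected maximal respiration, then compares supplement with vehicle using independent preparations as replicates. He can report, with confidence intervals, that treatment increased basal respiration and reduced spare capacity without detectably changing the maximum. I would approve his conclusion.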